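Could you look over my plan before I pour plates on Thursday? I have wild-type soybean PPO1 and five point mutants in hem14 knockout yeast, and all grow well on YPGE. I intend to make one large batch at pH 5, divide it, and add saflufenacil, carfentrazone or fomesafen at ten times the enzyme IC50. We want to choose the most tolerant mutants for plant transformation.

I would change both the shared pH and the doses, because wild type will probably grow on all those plates and look as tolerant as your mutants. Stopping yeast can take 200–600 times the enzyme IC50. Also, acid strengthens saflufenacil but weakens carfentrazone, and pH 5 leaves about fivefold less saflufenacil uncharged than pH 3 does.

Spend Thursday on wild type alone. Make YPGE at pH 3 and pH 6, adding acid after autoclaving and cooling. Run twofold dilutions of each herbicide on both. Your best guesses are 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6, but the evidence behind them is narrow, so trust your own titration.

Keep whichever condition nearly eliminates growth for each compound. Then spot the mutants beside wild type in about four biological replicates, scoring against herbicide-free plates with identical pH and DMSO.

Fomesafen may do nothing on either medium, despite its potency against the enzyme. If so, don't select mutants for growing on it. Measure their enzyme inhibition directly.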